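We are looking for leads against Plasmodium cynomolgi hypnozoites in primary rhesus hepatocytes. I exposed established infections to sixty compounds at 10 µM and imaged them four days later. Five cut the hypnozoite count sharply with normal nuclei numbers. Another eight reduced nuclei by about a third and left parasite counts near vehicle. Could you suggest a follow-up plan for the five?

Wells like those eight can arise when a compound damages parasites but leaves the hepatocytes too unwell to clear them. The hypnozoites remain countable, hiding activity that a lower dose could reveal.

Confirm your five with dilution series, and also retest all eight at 1 and 0.1 µM, counting parasites and nuclei. Pursue any that reproducibly remove hypnozoites without nuclei loss, though most will probably fail. The evidence comes from P. vivax and the mechanism is unproven, so check in your species whether counts dip and then rise as toxicity begins.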